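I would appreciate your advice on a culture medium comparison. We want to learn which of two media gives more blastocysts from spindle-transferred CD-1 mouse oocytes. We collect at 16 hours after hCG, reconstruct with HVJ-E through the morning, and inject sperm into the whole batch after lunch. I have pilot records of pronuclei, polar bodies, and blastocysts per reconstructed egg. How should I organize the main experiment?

Inject the sperm before you exchange spindles, and complete each exchange straight away. Mouse eggs can be activated by reconstruction even when HVJ-E does the fusing. While yours wait for the afternoon, some may restart meiosis without sperm. That would shrink your supply of normal zygotes and add failures unrelated to either medium. Reversing the sequence can bring normal fertilization close to what ICSI alone achieves.

Replace the morning batch with small, continuous rounds.

1. Start each round with ICSI of intact recipients, aiming away from their spindles.
2. Put them directly into approximately 2.5 µM cytochalasin B and leave them for 5–10 minutes.
3. Extract each recipient's spindle through a pipette measuring 15 µm internally.
4. Lift out the donor spindle with a 12 µm pipette. Reduce the accompanying mitochondria by trimming in five parts 10% polyvinylpyrrolidone, three parts serum substitute, and two parts cytochalasin medium. Ease the cytoplasm out of the tip one side at a time and swing it away, leaving the membrane whole.
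5. Promptly bathe half the karyoplast in HVJ-E for 40–60 seconds, tuck it under the zona, and keep it pressed to the egg for 3–5 minutes.
6. After fusion, wash carefully and culture. Any remaining cytochalasin can interfere with polar body release.

Record normal fertilization as the share of reconstructions that form two pronuclei and a second polar body. Randomize those zygotes between the media within each round, then compare blastocysts per allocated zygote across several sessions.

The benefit rests on one laboratory's work and has been inconsistent elsewhere, so confirm it before committing. Compare injection before and after transfer on the same days, with around 80 equally aged oocytes each, and include an ICSI-only group. Tubulin and DNA staining of some transfer-first eggs at the moment you would inject will show whether they have already moved into anaphase.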